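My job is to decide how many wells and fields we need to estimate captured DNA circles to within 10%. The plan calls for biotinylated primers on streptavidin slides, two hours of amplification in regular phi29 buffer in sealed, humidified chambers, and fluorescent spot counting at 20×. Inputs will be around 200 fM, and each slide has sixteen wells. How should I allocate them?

Evaporation from the outer wells is what everyone asks about, but the sealed, humidified chambers cover that.

Before calculating a sample size, I need to think about what I'm averaging. These are tallies of things grown on a surface and recognised by their appearance. If their form makes some vanish and others count twice, every replicate inherits the bias, and more replicates only narrow the interval around a wrong value.

Regular buffer puts me in that position. On streptavidin glass the products stretch into pale, irregular shapes with several maxima, probably from DNA sticking to the slide. With the dim ones lost, I could report tight agreement between wells and still be far too low.

So I'll specify 15% PEG 4000 during amplification, at 15 µl of 50% stock per 50 µl, to get about one bright, round spot per captured circle. Compaction oligonucleotides wouldn't come close. I'll pilot that mix in three wells, with at least three fields each, and check total spots against input minus unbound circles by digital PCR. Once that ratio is near one, I'll use the variation among those PEG wells and fields to allocate the sixteen.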